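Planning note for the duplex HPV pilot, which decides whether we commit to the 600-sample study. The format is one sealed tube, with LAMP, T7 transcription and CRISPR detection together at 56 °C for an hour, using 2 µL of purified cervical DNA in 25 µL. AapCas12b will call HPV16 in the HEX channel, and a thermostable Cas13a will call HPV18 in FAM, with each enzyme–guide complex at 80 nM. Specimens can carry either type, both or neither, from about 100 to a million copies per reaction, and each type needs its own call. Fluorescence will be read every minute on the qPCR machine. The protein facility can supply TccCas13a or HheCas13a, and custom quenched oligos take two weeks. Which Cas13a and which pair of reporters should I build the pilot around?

The natural design is a DNA reporter for Cas12b and an RNA reporter for Cas13a, but separate calls require each reporter to answer to only one enzyme. Both Cas13a candidates are thermostable. I favor TccCas13a for its activity at and above 56 °C, though I would not assume it shares HheCas13a's liking for poly-U.

The specimen DNA first becomes LAMP product. An abundant type could drain reagents from a scarce one, which is a risk with either enzyme. T7 then transcribes the promoter-bearing HPV18 product, and type-specific guides should keep recognition separate. Activated Cas13a is an RNase, so an all-DNA HEX reporter should survive it. It might attack the Cas12b guide, although being bound to protein gives that some protection.

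The reverse direction worries me more. Activated Cas12b prefers single-stranded DNA, but Cas12 collateral activity is not always confined to DNA, though results differ on whether this causes false signals in one tube. With 80 nM enzyme, abundant amplicon and an hour, even slow cutting of the RNA reporter could make an HPV16-only specimen look coinfected. Reading every minute would not necessarily rescue the call, because a weak, late FAM rise could also be scarce HPV18. Any such leak probably depends on reporter sequence and length, and discovering it with only one reporter in hand costs two weeks.

I would build around TccCas13a, with a quenched HEX poly-T DNA reporter and a short, quenched FAM all-RNA reporter of about six mixed bases, rich in A and U. I would include a couple of FAM reporters of different base composition in the same order. Before committing to 600 samples, I would keep only one that stays at baseline with a million HPV16 copies alone yet detects 100 HPV18 copies against that background. I am fairly confident of the enzyme and DNA reporter, and less so of the RNA sequence until it passes.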